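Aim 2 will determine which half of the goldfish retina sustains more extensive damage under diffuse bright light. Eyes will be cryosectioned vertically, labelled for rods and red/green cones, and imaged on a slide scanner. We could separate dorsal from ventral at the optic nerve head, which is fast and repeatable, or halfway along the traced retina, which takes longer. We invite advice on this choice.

The faster option assumes that a repeatable landmark is also a central one. If it isn't, everything between landmark and centre is misfiled, consistently enough that agreement among scorers will never reveal it.

Zebrafish give grounds for caution. Their nerve head lies in the ventral half, and a light-damaged band of rods can be dorsal to it while being mostly ventral in the eye. Whether goldfish share this arrangement needs checking, but if so, this aim could name the wrong half.

I recommend the second option, because the arc's midpoint defines halves wherever the nerve lies. Measure each subtype's lesion on both sides of that point, as a percentage of half the arc. Record the nerve's position to see whether it would have changed the assignment. Then move the midpoint by your tracing error and recalculate, since ratios for a narrow band are sensitive to small shifts.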